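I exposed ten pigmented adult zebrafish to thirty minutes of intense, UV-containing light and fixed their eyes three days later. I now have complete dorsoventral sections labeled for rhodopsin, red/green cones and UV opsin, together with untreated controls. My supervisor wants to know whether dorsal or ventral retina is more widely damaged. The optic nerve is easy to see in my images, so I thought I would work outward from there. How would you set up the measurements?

Working outward from the nerve is common, but its ventral position makes central damage look dorsal and can flip your rod result. Instead, trace the full curve from the ventral margin and mark its halfway distance, H. For each subtype, record where the lesion starts (a) and ends (b), defining rod damage as at least 50% signal loss against position-matched controls. Ventral reach is max(0, min(b, H) − a), and dorsal reach is max(0, b − max(a, H)). Compare these within fish as percentages of H, keeping subtypes apart because they may lean opposite ways.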